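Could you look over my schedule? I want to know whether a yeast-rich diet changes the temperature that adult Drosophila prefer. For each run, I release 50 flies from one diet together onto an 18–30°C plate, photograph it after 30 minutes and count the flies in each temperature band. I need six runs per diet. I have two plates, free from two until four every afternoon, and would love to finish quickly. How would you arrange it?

Keep your 30 minutes. Such a wait wastes time when flies are tested alone, because a single fly settles in about three minutes and can be read once. You release 50 together, however, and the customary 20–30 minutes was established for groups. The single-fly timing does not justify cutting it.

Run both diets side by side, swapping plates between rounds. Allowing ten minutes to reset, three rounds fit each afternoon, so you will finish in two days. Compare diets using each run's mean temperature as one replicate.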